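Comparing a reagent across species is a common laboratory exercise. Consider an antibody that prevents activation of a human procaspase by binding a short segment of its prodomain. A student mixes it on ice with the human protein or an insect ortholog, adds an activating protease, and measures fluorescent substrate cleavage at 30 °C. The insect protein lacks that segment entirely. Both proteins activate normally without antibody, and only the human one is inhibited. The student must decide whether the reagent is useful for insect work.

A negative result after cold pre-incubation can mislead when an ortholog carries the epitope but binds too slowly to be occupied before activation. Such cases call for pre-incubation at assay temperature before the activator is added. In this example, however, the binding segment is missing, and warmth cannot supply it. The straightforward interpretation therefore holds. The student should compare each rate with its own antibody-free control, report no inhibition of the insect protein under the stated conditions, note the absent epitope, and choose another reagent.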